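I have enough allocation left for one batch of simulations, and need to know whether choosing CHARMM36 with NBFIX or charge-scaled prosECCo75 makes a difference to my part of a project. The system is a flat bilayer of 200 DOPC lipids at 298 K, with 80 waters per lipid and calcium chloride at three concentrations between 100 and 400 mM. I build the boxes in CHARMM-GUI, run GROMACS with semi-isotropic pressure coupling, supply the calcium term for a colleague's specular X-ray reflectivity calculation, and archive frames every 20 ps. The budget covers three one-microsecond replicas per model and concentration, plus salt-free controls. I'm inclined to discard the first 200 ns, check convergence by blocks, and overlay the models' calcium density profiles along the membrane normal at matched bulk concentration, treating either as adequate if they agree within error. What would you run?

Your comparison fits what you have to deliver. The models could give similar calcium profiles while disagreeing about coordination, lipid bridging or residence times, but specular reflectivity sees only laterally averaged electron density along the normal. Any difference that matters to your calcium term should therefore appear in the profile you plan to overlay.

Slow binding could leave both models looking like their starting configurations. That would worry me with uncorrected CHARMM36, where calcium sticks for a very long time, but NBFIX and charge scaling both weaken the binding. I expect 800 ns in each of three replicas to sample it adequately, and your blocks should expose drift if I am wrong. Frames every 20 ps are more than enough for a mean density.

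Box size also looks acceptable. Your 16,000 waters hold roughly 29 calcium ions at 100 mM and 115 at 400 mM, so adsorption can noticeably deplete the solution, and by different amounts in each model. Comparing at matched bulk concentration already deals with that. About 7 nm of water, against a screening length of roughly half a nanometre at the lowest concentration, should leave a central plateau from which to read the bulk value, and three concentrations allow interpolation. Undulations in a patch of 100 lipids per leaflet are unlikely to blur away a real difference, and the salt-free controls will show whether a shifted peak simply reflects different bilayer thicknesses.

Run the batch as you have described it, including the 200 ns discard and block checks. If the profiles agree within the error across replicas, either model is adequate for your calcium term over this range. If they differ, the choice matters to your part, and your colleague should receive both.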